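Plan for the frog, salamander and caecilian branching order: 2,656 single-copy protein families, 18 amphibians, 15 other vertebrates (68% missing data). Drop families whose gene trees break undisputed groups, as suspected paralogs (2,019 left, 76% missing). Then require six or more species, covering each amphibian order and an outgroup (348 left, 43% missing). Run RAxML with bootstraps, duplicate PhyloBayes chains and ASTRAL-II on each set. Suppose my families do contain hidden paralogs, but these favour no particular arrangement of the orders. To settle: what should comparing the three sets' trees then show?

How the signal arises. The three orders have three possible rooted arrangements, and the direct evidence comes from families containing all three plus an outgroup. RAxML and PhyloBayes sum that evidence over sites, while ASTRAL-II sums it over gene-tree quartets. True orthologs should favour the real arrangement overall. Paralogs that favour none spread their support about evenly across all three, which dilutes the winner's lead without changing the winner.

What the filters do. The first removes 637 families, and with them some of that noise. The second leaves only 348, but many of the families it discards lack an order or an outgroup and had little to say about this node anyway.

Could completeness change the tree by itself? Missing data go from 68% to 76% to 43%, so the sets differ in more than paralog content. However, absent sequences are treated as unknown, and ASTRAL-II scores only the quartets that a gene contains, so gaps mainly cost information. To reverse a well-supported result, they would have to be patterned so as to amplify a model error or select genes with a different signal. Nothing here points to that, and the same 348 families covering all three orders sit inside every set. The percentages alone give no reason to expect a switch.

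Expected result. All three sets should give the same branching order for frogs, salamanders and caecilians. Agreement among gene trees should improve after the first filter, partly by construction. Support for the amphibian node may hold steady or rise as noise is removed, or slip in the smallest set as some useful genes are lost. Duplicate PhyloBayes chains should agree once converged. If the internal branch is very short, an occasional analysis may return a weakly supported alternative, but there should be no consistent, strongly supported move from one arrangement to another as filtering proceeds.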